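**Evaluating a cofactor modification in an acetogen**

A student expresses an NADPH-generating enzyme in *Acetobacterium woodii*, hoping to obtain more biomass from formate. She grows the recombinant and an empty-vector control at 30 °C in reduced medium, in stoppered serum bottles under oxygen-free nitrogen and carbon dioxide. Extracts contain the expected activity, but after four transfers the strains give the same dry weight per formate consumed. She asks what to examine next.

She should look for a different limit on growth. In aerated cultures, that advice could be premature. An added NADPH source can increase reactive oxygen species enough to offset its benefit, particularly when formate is inhibiting respiration. One then grows both strains with and without an antioxidant and looks for a gain peculiar to the protected recombinant. Findings differ between laboratories, so the effect has to be checked in each aerobic host.

These bottles, however, contain no oxygen. There is none for stray electrons to reduce, and this organism has no complex IV for formate to inhibit. The growth comparison can be read at face value.

Her first task is to establish by isotope tracing whether the enzyme carries flux in living cells, since an extract shows only capacity. If it does not, she should examine substrate and cofactor availability. If it does, NADPH supply is probably not limiting. ATP is then the leading candidate, because acetogens conserve very little energy per formate, followed by the capacity for assimilation. She can reasonably shelve the construct while investigating those.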